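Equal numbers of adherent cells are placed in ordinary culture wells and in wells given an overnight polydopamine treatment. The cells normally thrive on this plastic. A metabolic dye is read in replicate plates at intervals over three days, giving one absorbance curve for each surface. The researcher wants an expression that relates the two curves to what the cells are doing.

Let N cells be seeded, let a fraction a attach, and let them double every T hours. With activity q per cell, the blank-corrected signal during exponential growth is

S(t) = q × N × a × 2^(t/T).

Use c for coated and u for uncoated. Dividing gives

R(t) = (qc/qu) × (ac/au) × 2^[−t(1/Tu − 1/Tc)].

Polydopamine leaves q about the same and raises a, so R starts above one. Reasoning from stickiness stops there. However, contact with a substantial film also lengthens T, an effect that free polydopamine does not share. Good plastic leaves little attachment to gain, while the division penalty compounds. R therefore reaches one at

t = log₂(ac/au) / (1/Tu − 1/Tc).

Expect the coated wells to lead for about 12 hours and trail over 24–72 hours because they hold fewer cells.

This pattern is not seen by every laboratory, so test the terms yourself. Measure R at 6, 24, 48 and 72 hours in subconfluent wells, obtain q by dividing signal by DNA-based cell number, and verify slower division with EdU.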